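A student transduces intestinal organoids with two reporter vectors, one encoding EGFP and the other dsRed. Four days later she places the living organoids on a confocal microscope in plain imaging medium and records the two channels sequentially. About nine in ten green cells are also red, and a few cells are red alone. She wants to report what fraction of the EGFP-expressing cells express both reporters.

**Question 1. When can a detection reagent make EGFP-only cells look double-positive?**

This can happen in immunostaining, because some rabbit anti-RFP antibodies also bind EGFP. Even near-total overlap is then inconclusive until the antibody is checked.

**Question 2. Could that explain her images?**

No. She imaged living organoids in plain medium, so she recorded the proteins' own fluorescence with no antibody present.

**Question 3. How should she proceed?**

She should apply her ordinary background and bleed-through thresholds, divide double-positive cells by all green cells, and report the result, roughly 90%, as co-expression.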